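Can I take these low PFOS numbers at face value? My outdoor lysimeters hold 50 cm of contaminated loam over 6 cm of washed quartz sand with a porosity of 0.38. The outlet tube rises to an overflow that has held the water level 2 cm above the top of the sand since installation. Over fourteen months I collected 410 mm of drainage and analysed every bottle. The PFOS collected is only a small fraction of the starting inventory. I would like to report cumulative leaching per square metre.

The usual approach is to add up concentration times volume, and its weakness is that it misses anything stored between the soil and the bottle. That matters when a sand bed drains. PFOS collects at the air-water interfaces in its pores, and each centimetre of drained coarse sand can delay breakthrough by roughly 65 mm of drainage. That estimate rests on limited evidence and could be wrong severalfold.

Your overflow, however, keeps the whole bed under water. Submerged sand has very little air-water interface, and washed quartz itself sorbs little PFOS. You can go ahead with the ordinary calculation.

1. Check your blanks and analytical recoveries as you normally would, and state how you treat results below the quantification limit.
2. Multiply each bottle's concentration by its volume. Micrograms per litre times litres gives micrograms.
3. Add these masses and divide by the lysimeter's cross-sectional area in square metres. This is your cumulative leaching.
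4. Divide the total mass collected by the starting soil inventory to obtain the fraction leached.
5. Note the ordinary travel lag through the bed. In general, the drainage needed is D = L(θ + KA), where L is thickness, θ is volumetric water content, K is the interfacial partition coefficient and A is air-water interfacial area per volume. With A near zero, D is 6 cm × 0.38, or about 23 mm. That is under 6% of your 410 mm.
6. Report the result together with the duration, total drainage and water level, since it describes this loam above a shallow water table.

You have no reason to rebuild the base or apply an interfacial correction for the sand. If the routine quality checks pass, your low numbers mean that the soil released little PFOS under these conditions.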